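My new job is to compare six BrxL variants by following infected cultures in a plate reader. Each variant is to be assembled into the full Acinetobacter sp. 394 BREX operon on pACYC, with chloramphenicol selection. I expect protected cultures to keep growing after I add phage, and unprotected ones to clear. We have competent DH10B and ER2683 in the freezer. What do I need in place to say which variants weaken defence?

A falling optical density will tell me that defence failed, but it won't tell me which part of the plasmid is responsible. So the choice that matters most comes well before the reader, when I pick the cells for the assemblies. Habit says DH10B, yet this operon can come back from that strain with inactivating mutations in nearly every clone. I could get six beautifully reproducible lysis curves that have nothing to do with my edits. Moving those plasmids to ER2683 afterwards would only carry the damage along.

I'll verify each edit in a plasmid holding brxL alone, amplify the gene, and amplify the remaining operon plasmid as two overlapping pieces. After gel purification and Gibson assembly, the reactions go straight into ER2683, which maintains the active system, on 25 µg/mL chloramphenicol.

Damage can sit far from any junction, so I need whole-plasmid sequences from several colonies per variant. The plate also needs wild type, empty vector and a brxL deletion, with at least three biological replicates. I'll thaw the ER2683 and book the reader for after the sequences arrive.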